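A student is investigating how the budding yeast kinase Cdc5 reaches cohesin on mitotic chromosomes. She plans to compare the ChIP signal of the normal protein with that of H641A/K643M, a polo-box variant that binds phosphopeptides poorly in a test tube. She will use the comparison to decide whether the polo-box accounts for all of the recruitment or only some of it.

**What should she expect from this variant?**

Roughly 50–70% of the signal should remain. Changing only the phosphate pincer weakens docking in cells without abolishing it.

**Would that remainder demonstrate another route to cohesin?**

No. Recruitment there relies almost completely on the polo-box and on phosphorylatable serines in Scc1. A partly functional allele hides the extent of that dependence.

**What comparison would answer her question?**

She should compare wild type with W517F/V518A/L530A or W517F/H641A/K643M, at matched protein levels, after repressing a supporting wild-type copy. Both alter the peptide-binding cleft and leave almost no recruitment.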